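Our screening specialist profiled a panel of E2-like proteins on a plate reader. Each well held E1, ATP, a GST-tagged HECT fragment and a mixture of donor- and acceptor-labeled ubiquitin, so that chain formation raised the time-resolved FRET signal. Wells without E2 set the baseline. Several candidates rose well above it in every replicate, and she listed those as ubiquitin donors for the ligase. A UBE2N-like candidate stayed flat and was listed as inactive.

Both labels are premature. FRET detects chains without revealing which protein carried the ubiquitin, and the baseline wells lack the candidate's binding surfaces as well as its catalysis. Truncated HUWE1 can build chains in the presence of an unchargeable E2 variant. Support for this is narrow, so matched wells must show whether her fragment does likewise.

For every hit, she should plate an equal concentration of its catalytic cysteine-to-alanine mutant, confirmed to be folded and unchargeable. Separately, she should incubate each candidate briefly with E1, unlabeled ubiquitin and Mg-ATP, then compare nonreduced and reduced samples by gel. A thioester adds about 8.5 kDa and is lost on reduction.

A candidate earns the donor label when it charges and its signal depends on the cysteine. Bright mutant wells leave the matter open, and she could then follow discharge of purified, charged E2 onto the ligase without E1.

The UBE2N-like protein needs a charging test without its variant partner and ligase reactions both with and without it. She should examine those by blot for free chains and for monoubiquitination, which this readout can miss.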